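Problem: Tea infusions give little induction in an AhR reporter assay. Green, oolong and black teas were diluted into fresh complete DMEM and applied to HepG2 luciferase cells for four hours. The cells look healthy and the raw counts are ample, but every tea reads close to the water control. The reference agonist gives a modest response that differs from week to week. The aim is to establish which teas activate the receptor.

The usual first move is to add more tea, which risks toxicity and leaves the likely cause untouched. The control wells are probably already activated. Fresh DMEM, including dark-stored stock, can produce hundreds of times the signal seen in PBS. The fetal bovine serum in complete medium offsets this too irregularly to provide a dependable baseline.

To fix this, change the exposure fluid. Wash the cells gently, then add 100 µL per well of a 96-well plate of warm calcium- and magnesium-free PBS containing 10% tea or 10% water. Use triplicates, diluting further if the tea is toxic or saturating. Incubate for four hours at 37°C and inspect for detachment before lysis. Express Renilla-normalized signals relative to the water control mean.

To confirm the diagnosis, test control wells in medium, PBS and pure adult human serum on several days, with and without 10 µM CH-223191. A large drop with this antagonist reveals background AhR activity. This check matters because the supporting evidence is sparse and comes from carcinoma lines.

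Before naming a strongest tea, retest in human serum, where the order may invert.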